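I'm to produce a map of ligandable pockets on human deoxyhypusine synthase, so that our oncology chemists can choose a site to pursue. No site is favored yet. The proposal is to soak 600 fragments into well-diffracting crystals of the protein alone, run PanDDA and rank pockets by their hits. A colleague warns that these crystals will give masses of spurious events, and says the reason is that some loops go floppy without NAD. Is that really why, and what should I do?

Yes, for this enzyme that explanation is settled. The NAD-binding loops are disordered in apo crystals and account for the bulk of the false events, with others arising from the partly ordered N-terminus. The overall architecture survives and diffraction stays good, so my usual quality measures would not warn me.

That matters for what I hand over. A pocket ranking depends on recognizing real binders, and I can't do that reliably from an event list swamped by disorder. Co-crystallizing with NAD orders the loops and makes the screen interpretable, so it is the main change I need to make.

1. I'll add 5 mM NAD to the protein at 20 mg/mL and set drops 1:1 with mother liquor. I'll grow these afresh, since soaking NAD into apo crystals hasn't been shown to do the same job.

2. I'll dilute each 1 M DMSO stock tenfold with mother liquor, for 100 mM fragment in 10% DMSO.

3. I'll soak for 24 hours, flash-cool two crystals for each fragment and collect the data.

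4. Before running PanDDA, I'll put everything the density supports into the search model.

5. I'll review the events by eye, including those near the N-terminal ball-and-chain motif. It remains somewhat mobile with NAD, but fragments are still found near it. Extra density beside a ligand also deserves a look, as it may be a real alternative conformation that the fragment stabilizes.

6. I'll group the modeled fragments by site and rank the pockets from those.

The cost is the NAD pocket, which I'll mark as occupied and unscreened so that nobody reads it as unligandable. Fragments can still bind in the rest of the active site and the entrance tunnel. Since the chemists aren't asking for the cofactor pocket in particular, I'll rewrite the proposal around NAD co-crystals.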